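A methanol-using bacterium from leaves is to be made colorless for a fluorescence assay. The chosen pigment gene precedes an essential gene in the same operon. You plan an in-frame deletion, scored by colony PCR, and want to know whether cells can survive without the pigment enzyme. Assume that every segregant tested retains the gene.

Does this establish essentiality?

No. Upstream of essential genes, dispensable genes can resist in-frame removal but tolerate a co-oriented resistance cassette.

Does that apply to this species?

Plan for the possibility, although the evidence is informal laboratory experience with one Pseudomonas aeruginosa gene.

What should you do next?

Resolve both designs in parallel without the cassette's antibiotic, typing about 50 segregants each. Prefer an in-frame mutant, checking its downstream expression. If none appears, try keeping the cassette, and complement with the pigment gene alone before assigning phenotypes.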